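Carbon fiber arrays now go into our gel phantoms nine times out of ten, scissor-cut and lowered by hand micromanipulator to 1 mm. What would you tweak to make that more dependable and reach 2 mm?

I'd keep the unsupported length short and sharpen the tips. Buckling load falls with length squared, so doubling the exposed fiber leaves only a quarter of the margin, and nine in ten at 1 mm suggests you have little to spare. In order, I would try these changes:

1. Brace the fibers temporarily. Embed them in polyethylene glycol (PEG, roughly 2,000 to 8,000 molecular weight), leaving about 0.5 mm bare. Insert that much, dissolve the next section with saline, and advance again. The gel supports whatever is already inside. Keep the PEG dry until you need it gone.
2. Improve the tips. Scissors leave variable, sometimes crushed ends, so trim with a fresh blade and inspect them. For lower force, sharpen with a small flame while the fibers are submerged with just their tips protruding. This also strips insulation, so recheck impedance if you record from them.
3. Align the fibers with the direction of travel and square to the surface, checking from two sides. Aim for within a degree or two, and reject arrays with splayed fibers.
4. Make the entry steady. A motorized drive at about 10 to 50 µm/s is a reasonable starting point. By hand, use the fine control in 25 to 50 µm steps, and back off as soon as a fiber bows.
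5. Standardize the phantom. Use fresh 0.6% agarose, kept covered so that it doesn't form a skin. Remove pooled liquid before entry, because a meniscus can pull fibers together.

Film a few attempts from the side to see which matters most. Bowing before entry calls for more support or sharper tips, skating suggests misalignment, and the same fiber failing repeatedly points to a bad tip or mount.

If PEG is too fiddly, use a guide with small holes held just above the gel. Permanent silicon supports are better for routine deep insertions, at the cost of a larger track. Judge the final method over about 30 insertions, since ten successes could easily happen at your current rate.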